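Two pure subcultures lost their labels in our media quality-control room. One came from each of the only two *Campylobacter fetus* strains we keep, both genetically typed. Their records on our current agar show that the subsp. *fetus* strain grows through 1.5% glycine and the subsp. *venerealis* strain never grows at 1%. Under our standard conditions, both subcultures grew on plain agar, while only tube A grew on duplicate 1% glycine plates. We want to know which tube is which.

Start from what produces a plate result. Let T be the highest glycine concentration a strain tolerates under fixed conditions. A viable inoculum grows at concentration c when c ≤ T. One plate therefore separates two candidates whenever

T(*venerealis*) < c ≤ T(*fetus*).

For an unknown field isolate, T(*venerealis*) may reach 1.1%, notably in biovar intermedius. Setting c = 1% then fails the left inequality, and growth could come from either subspecies. That is why unknowns need several concentrations, with growth above 1.1% required for presumptive *fetus*. That boundary rests on limited evidence and should be checked against typed controls.

Here, however, there are just two candidates, and their behavior on this agar is on record. The *venerealis* strain has T < 1%, and the *fetus* strain has T ≥ 1.5%. Thus c = 1% satisfies both inequalities. Growth on plain agar excludes a dead inoculum as the explanation for the blank plates.

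The ordinary reading follows with no further plates. Label tube A as the *fetus* strain and the other tube as the *venerealis* strain.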